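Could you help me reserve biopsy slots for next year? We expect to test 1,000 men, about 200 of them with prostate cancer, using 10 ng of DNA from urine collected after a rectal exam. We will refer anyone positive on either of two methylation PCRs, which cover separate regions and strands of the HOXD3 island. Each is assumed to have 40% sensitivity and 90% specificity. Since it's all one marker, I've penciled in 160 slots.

Booking 160 could leave you about 80 slots short. Your assays sample different scarce fragments, even after the exam, so they will often flag different men.

Calculate independent positivity, U = a + b − ab, then discount for shared shedding using M + 0.7(U − M), where M is the higher rate. Cancers give about 57%, or 114 men. False positives accumulate too, reaching about 16%, or 130 men. Provisionally reserve 245 slots.

The 0.7 is weakly supported, so check the overlap in your first urine specimens before finalizing bookings.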